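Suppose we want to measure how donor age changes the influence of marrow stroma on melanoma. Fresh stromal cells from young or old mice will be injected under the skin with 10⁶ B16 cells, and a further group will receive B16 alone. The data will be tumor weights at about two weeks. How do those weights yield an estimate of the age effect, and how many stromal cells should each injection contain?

Compare the ages at 10⁵ stromal cells per injection, or one per ten tumor cells. The reason follows from how the estimate is built.

Let C be the mean weight of control tumors and W(r) the mean at r stromal cells per tumor cell. Suppression is S(r) = 1 − W(r)/C, and the age effect is S(r) for young donors minus S(r) for old donors.

It is tempting to assume that raising r enlarges S and so makes a difference easier to see. For fresh marrow stroma with subcutaneous B16, however, S is clearly positive at r = 0.1, small at r = 1 and near zero at r = 2. At the high dose, you could subtract one near-zero value from another even if aging abolished the low-dose activity.

Laboratories disagree in their results, so test this premise. Keeping B16 fixed, run one young-donor preparation at r = 0.1 and r = 2 alongside controls. If W(0.1) is below both W(2) and C, calculate the age effect at r = 0.1.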